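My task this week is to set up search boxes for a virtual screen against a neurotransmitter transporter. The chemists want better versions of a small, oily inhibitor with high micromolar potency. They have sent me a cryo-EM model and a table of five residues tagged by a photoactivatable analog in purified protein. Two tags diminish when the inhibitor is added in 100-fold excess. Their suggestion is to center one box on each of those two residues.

Any pocket I omit now is lost to the whole screen, so the site list comes before the boxes. The two competed tags earn priority. I cannot reject the remaining three, because such a feeble inhibitor might fail to displace its analog, or might bind alongside it.

I will request a probe concentration series spanning the active range, with each peptide expressed as modified signal divided by modified plus unmodified signal. I also need replicated competition at the lowest workable concentration. An uncompeted site gets a provisional box if it labels reproducibly at low concentration, saturates, and has a pocket supported by the structure or simulations. Sites that never level off drop to the bottom. I do not know how often competition misses real pockets, so I will check that my criteria recover any site already known independently.

Centering on the tags is risky too, since the inhibitor's pocket could be 5–11 Å away. I will position the boxes by docking analog and inhibitor into the inhibitor-stabilized state. Before we buy compounds, I want lining mutants tested for both basal transport and inhibition.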